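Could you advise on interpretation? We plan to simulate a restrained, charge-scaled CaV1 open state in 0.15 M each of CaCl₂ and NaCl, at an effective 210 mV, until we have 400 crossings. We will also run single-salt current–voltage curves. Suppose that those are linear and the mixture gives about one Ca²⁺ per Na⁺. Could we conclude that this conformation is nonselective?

With 400 crossings, chance could not disguise a strong preference as a tie. The weak point is that you would be judging rivals under heavy load, with a control that tests each of them alone. If sorting arises from one rival getting in the other's way, load can disrupt it while each still behaves regularly by itself.

In CaV1, Na⁺ alone conducts about ten times better than Ca²⁺, and loses in mixtures because Ca²⁺ occupies the filter. High voltage probably loosens that hold or helps Na⁺ around it. Your linear curves cannot detect either, so you might reject a perfectly good open state.

You could conclude only that the model doesn't discriminate at 210 mV. Expect that even from one that prefers Ca²⁺ by tens to one at 100 mV. Repeat the mixture at about 100 mV effective, including both charge scaling and box height in the calculation, and plan on 40 µs or more. At each voltage, compare Na⁺ conductance and filter occupancy with and without Ca²⁺. An intact block should cut Na⁺ conductance several hundredfold at 100 mV. Judge the conformation on that series, and report the two ratios separately.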